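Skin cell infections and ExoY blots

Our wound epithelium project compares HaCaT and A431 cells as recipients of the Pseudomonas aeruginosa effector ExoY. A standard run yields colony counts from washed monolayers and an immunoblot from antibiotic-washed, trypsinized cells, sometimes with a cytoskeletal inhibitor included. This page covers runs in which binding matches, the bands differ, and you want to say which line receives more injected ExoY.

Count internal and external bacteria separately before attributing any band to injection. Even this largely extracellular organism can enter one line severalfold more than another, bringing effector that trypsin cannot reach. Monolayer colony counts cannot reveal that difference.

1. Set up slides with the blot's medium, dose, and timing, so the counts describe the same infection. Include an earlier sample, because rounded cells are hard to score.
2. Label exposed bacteria with antibody, then fix, permeabilize, and relabel in a different color. Bacteria that missed the first label were sheltered inside cells.
3. Score around 150 cells per condition over independent runs, because uptake varies among cells and days.
4. Compare the fold difference in ExoY with those in internal and external bacteria per cell. Agreement with the internal figure makes uptake a candidate explanation.
5. Repeat both assays for each inhibitor or strain, since either may change uptake. Check whether equalizing uptake also equalizes the bands.
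6. Describe signal that tracks uptake as cell-associated ExoY, because this correlative evidence cannot show how much remains within bacteria.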